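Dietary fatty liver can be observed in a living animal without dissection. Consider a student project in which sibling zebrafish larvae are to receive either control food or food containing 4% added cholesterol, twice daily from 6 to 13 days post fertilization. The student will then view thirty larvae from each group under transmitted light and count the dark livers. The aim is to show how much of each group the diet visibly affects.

Nearly all cholesterol-fed larvae show dark livers after two days without food, while similarly fasted controls remain clear. Counting on day 14, whether after a meal or a 24-hour fast, distinguishes the diets but leaves about a quarter to a third of the cholesterol group looking unaffected. A higher dose is no replacement for waiting. The student should therefore remove all food from both groups after the last meal on day 13, wait 48 hours, and count on day 15, using coded dishes and identical lighting.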